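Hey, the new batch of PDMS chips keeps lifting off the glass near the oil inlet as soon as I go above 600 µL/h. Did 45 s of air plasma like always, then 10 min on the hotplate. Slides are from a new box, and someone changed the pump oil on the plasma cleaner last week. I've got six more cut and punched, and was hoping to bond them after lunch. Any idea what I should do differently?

My first suspect is the plasma cleaner, with the new slides a close second. After an oil change, a poorly seated hose or seal can spoil the vacuum, and oil vapour in the chamber can contaminate the surfaces. Hold off on the six until you've tested some scraps, which takes about half an hour.

Check the oil level and fittings, and see whether it pumps down to the usual pressure and gives the usual pinkish purple glow. If there's any oily film, wipe the chamber with isopropanol and let it dry. Run it empty for 10 minutes either way. Meanwhile, make sure the new slides are plain glass, as coated or charged ones can bond poorly. Wash a few with detergent, rinse with DI water and isopropanol, and dry them thoroughly on the hotplate.

Then bond offcuts from this PDMS batch to an unwashed new slide, a washed one and an old one if you can find it. Bake as usual and peel. A good bond tears and leaves PDMS on the glass. If only the new slides fail, use the washed or old ones, whichever held. If everything fails, try another plasma cleaner or a corona treater. Failure there too points to the PDMS, so recast at 10:1 and cure fully.

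Once a scrap holds, clean the chips with tape and check for burrs around the inlet. Keep your 45 s, since longer exposure can weaken the bond, and make contact within a minute. Press gently, then give them 30 to 60 minutes at about 80 °C, or overnight at 65 °C if you can wait. Do any hydrophobic treatment afterwards.

Bond one first and run it above your working flow rate before doing the other five. Filter the oil and support the tubing too, because the inlet sees the highest pressure, and a partial clog or a tugging line can lift even a decent bond.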